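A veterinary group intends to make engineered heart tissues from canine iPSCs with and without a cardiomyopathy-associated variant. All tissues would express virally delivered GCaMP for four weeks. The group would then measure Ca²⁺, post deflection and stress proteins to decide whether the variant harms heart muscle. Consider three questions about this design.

Measure force and stress proteins in sensor-free tissues, and image a separate set from each genotype.

Question 1. Why is giving both genotypes the same sensor insufficient?

It may affect them unequally. Prolonged GCaMP6f expression strengthens human PLN p.Arg14del tissues and lowers several stress markers. A similar response in canine tissue could make a harmful variant look mild, so it needs checking.

Question 2. How should the harm be quantified?

Split independent batches of each line before transduction, starting with eight tissues per arm. Match rig, age, pacing and external Ca²⁺. Calculate R = mean variant force / mean control force, and report the untransduced 1 − R.

Question 3. What would justify taking force from imaged tissues?

Add dose-matched empty virus, examine absolute forces and compute I = R(sensor) / R(empty virus), which exceeds one with masking. Empty virus must leave R essentially unchanged, and I's confidence interval, from a batch-adjusted genotype-by-virus interaction on log force, must exclude a meaningful shift. Until then, judge the variant from sensor-free tissues.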